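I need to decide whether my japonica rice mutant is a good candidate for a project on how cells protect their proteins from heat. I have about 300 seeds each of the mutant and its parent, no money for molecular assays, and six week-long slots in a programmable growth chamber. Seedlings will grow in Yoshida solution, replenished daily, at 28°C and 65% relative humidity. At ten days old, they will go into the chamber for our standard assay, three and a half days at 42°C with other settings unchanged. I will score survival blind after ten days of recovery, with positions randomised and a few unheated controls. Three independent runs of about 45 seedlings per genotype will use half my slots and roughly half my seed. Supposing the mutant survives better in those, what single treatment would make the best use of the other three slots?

Air at 42°C and 65% relative humidity is still strongly drying, with a vapour pressure deficit of nearly 3 kPa. Seedlings standing in solution can transpire freely, so their leaves could be several degrees cooler than the chamber. Better survival might therefore mean that the mutant never gets as hot as its parent. It could also mean that it loses water more slowly and escapes desiccation. Neither would make it a good subject for protein protection.

Three independent runs with randomised positions and blind scoring should take care of chamber gradients and my own bias. Daily replenishment makes running out of solution unlikely, although it cannot stop leaves losing water faster than roots supply it. The unheated controls should reveal any large difference in general viability. Repeating the same assay would add little.

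An acclimation pretreatment is tempting because it induces chaperones, but the final challenge would still allow differences in cooling. A higher air temperature has the same weakness. A short hot water dip would equalise tissue temperature well, but it would swap days of heat for an acute shock, and a negative result might only mean that the two stresses need different defences.

Raising the humidity keeps the same kind of exposure while largely removing both evaporative cooling and drying. If the advantage persists, I can be reasonably confident that it lies in the tissue's tolerance of heat, though membranes or oxidative defences could explain it as well as protein protection. If it disappears, water relations become the likelier explanation and I should choose another candidate. The main risk is that hotter leaves kill every seedling in three and a half days, which would tell me nothing.

I will use the remaining three slots for 42°C at near-saturating humidity, 95% or above, with both genotypes together and the other settings unchanged. In the first run I will remove small groups at staggered times to find an exposure that kills about half the parent seedlings, then use that duration for the last two. I will also check the humidity at leaf height, since the whole interpretation depends on the chamber actually holding it.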